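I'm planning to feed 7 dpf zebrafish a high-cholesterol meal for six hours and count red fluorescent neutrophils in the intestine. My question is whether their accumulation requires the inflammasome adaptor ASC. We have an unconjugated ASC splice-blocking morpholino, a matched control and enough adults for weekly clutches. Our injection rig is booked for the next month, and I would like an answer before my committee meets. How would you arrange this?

You can do this without the rig. Add the ASC morpholino directly to the larvae's water. In zebrafish of this age, that lowers ASC mRNA in the gut cells that take it up and prevents myeloid cells from accumulating in the intestine after a high-cholesterol meal. An egg injection would be fading by your feeding day anyway.

Split a clutch at 6 dpf. Give half 20 µM ASC oligo and half 20 µM matched control, and wait 24 hours. Then feed for six hours, keeping each oligo at that concentration during the meal. Include larvae from both treatments that get no cholesterol meal, so you can measure the rise in neutrophils.

Expect the rise in the controls and its loss with the ASC oligo, even though knockdown is only partial. When you write it up, take care over which cells are responsible. Tagged oligo is seen in mid-intestinal epithelium and not in neutrophils or macrophages, but amounts too small to see may enter other cells.

Schedule the soak for day six of your next clutch.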